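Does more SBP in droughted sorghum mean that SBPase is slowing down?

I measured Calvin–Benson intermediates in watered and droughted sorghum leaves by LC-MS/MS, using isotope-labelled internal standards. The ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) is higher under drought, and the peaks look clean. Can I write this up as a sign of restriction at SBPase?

Best answer: Not yet. In maize and cassava, much of the measured SBP stays unlabelled in ¹³CO₂, implying an inactive pool or an indistinguishable compound. Standards reveal neither, and sorghum needs its own check.

Feed ¹³CO₂ to leaves from both treatments under growth conditions, sampling over an hour. For SBP and S7P, estimate the active fraction as f ≈ 1 − m₀, where m₀ is the fraction still wholly unlabelled at the plateau. Report (SBP × f_SBP)/(S7P × f_S7P) beside your original ratio. If you cannot label, claim only what holds with SBP left out.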